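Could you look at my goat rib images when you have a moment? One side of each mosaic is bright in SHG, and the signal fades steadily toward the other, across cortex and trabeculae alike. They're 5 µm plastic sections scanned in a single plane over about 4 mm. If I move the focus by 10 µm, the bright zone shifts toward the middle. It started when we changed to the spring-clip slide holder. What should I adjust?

Level the slide first, because the new holder is almost certainly tilting it. A bright zone that moves with focus means your thin section crosses the focal plane at an angle.

Check whether the slide is riding on a lip, label or dried mountant, then whether the clips press evenly and the holder sits flat. Find best focus at the mosaic's four corners and adjust any leveling screws, or shim with foil, until they agree within about 2 µm.

If the slope persists, rotate the slide 180°. The same slope on screen implicates the holder, while a reversed one implicates the slide.

Failing that, refit the old holder, use a focus map, or project a z-stack at 1 to 2 µm steps spanning the corner readings.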